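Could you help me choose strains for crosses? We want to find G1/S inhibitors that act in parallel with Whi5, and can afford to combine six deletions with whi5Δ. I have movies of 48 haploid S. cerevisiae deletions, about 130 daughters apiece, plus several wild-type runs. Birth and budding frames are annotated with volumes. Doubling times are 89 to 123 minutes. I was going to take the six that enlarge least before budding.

Rebuild the shortlist around G1 timing before crossing anything. Across your growth range, birth size largely sets how long a daughter waits, however fast she grows. Choosing the least enlargement therefore favors slow growers, and you could spend all six crosses on general growth defects.

1. Exclude daughters born in the final 100 minutes of filming.
2. Intersect each mutant's central 80% of birth volumes with wild type's, and make ten equal-width bins.
3. Average the binwise differences in median G1 minutes, mutant minus wild type. Rank on this number.
4. Combine binwise rank-sum P values with Fisher's method. Start by requiring P below 0.001 and a shortening larger than the differences between wild-type runs. Expect real effects of around ten minutes.
5. Check that candidates also gain less volume at matched size, confirm them with 300 daughters, and cross the best.

Score the double mutants in minutes too. This treats genetic slowing like nutritional slowing, so check wild-type timing on carbon sources spanning their rates, especially if any take over 124 minutes to double, where independence is unestablished.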